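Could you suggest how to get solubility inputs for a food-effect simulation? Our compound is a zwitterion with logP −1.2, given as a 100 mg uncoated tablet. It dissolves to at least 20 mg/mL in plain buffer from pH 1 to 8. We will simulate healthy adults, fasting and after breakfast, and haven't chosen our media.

With a zwitterion, I first ask whether a simplified test fluid could misrepresent the gut. When micelles carry most of a drug, their ingredients help determine how much dissolves. For a lipophilic zwitterion, adding the oleic acid that standard media omit can halve fasted solubility, so standard coefficients may inflate fasted exposure and shrink the predicted food effect.

That requires a drug that relies on micelles to dissolve. Yours is hydrophilic, and the whole dose dissolves in 5 mL of buffer with no micelles at all. Use ordinary FaSSIF at pH 6.5 and FeSSIF at pH 5, measure at 37 °C, and enter the solubilities as usual.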